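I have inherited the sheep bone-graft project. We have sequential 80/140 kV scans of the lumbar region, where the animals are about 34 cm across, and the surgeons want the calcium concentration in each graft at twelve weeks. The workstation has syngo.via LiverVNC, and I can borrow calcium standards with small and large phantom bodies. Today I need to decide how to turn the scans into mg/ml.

Ordinarily I would type in calcium's dual-energy ratio and leave the other settings alone. However, the iodine beam-hardening correction would read my entry as a head-sized iodine value and adjust it for a sheep. Calcium's ratio changes less than iodine's, so the adjustment overshoots. I should expect grafts that stay bright after subtraction and read about a fifth low. Entering a sheep-sized ratio would just count size twice.

That prediction assumes the ratio climbs with size, as it can in sequential scans. With a split filter it can fall, and the output can saturate at either extreme. The evidence comes from one scanner, so I will check our trend by fitting low-energy against high-energy HU in both phantoms.

What matters most is to switch the correction off and enter the sheep-sized slope. I will then choose basis materials matching the background and calibrate enhancement against concentration at that size. After subtraction, every standard should match the calcium-free one. If residuals climb with concentration, my ratio is too high, and if they fall, it is too low.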